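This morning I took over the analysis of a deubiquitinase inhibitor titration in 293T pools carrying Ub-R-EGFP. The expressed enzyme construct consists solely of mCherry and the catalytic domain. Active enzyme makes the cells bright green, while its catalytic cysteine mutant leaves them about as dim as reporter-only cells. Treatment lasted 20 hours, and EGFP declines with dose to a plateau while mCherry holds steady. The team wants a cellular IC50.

Can I read the green signal as catalytic activity? That becomes doubtful when a high-affinity nanobody holds an enzyme on the reporter, because the bound fusion can prevent degradation without cutting ubiquitin. Here the construct is just mCherry and the catalytic domain, so there is no tether to weaken. The dim mutant agrees that rescue needs catalysis, and the strong active signal gives me no reason to add recruitment.

I will do the usual analysis. After applying the same gates for live, single, mCherry-positive cells throughout, I will divide each well's mean EGFP by the untreated mean. Then I will fit a four-parameter logistic curve against log concentration and report the midpoint with its confidence interval.

Steady mCherry argues against a general loss of expression, though I will still request the routine counterscreen with a second deubiquitinase. I will describe the value as cellular potency on this reporter, since it may be much weaker than potency against purified protein. The constructs can stay as they are.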